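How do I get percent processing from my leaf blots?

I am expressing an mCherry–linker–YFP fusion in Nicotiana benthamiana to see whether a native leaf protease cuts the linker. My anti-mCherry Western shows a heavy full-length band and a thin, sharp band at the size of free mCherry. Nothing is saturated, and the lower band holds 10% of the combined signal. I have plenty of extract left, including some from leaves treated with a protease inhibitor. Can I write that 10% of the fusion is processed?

Best answer: Not yet, because half or more of your fusion could be cut. Dividing product signal P by product plus uncleaved signal, P + U, assumes that both species give the same signal per molecule. Free mCherry can be detected so much more weakly than its parent that the estimate comes out five or more times too low, even with sharp, unsaturated bands.

1. Start by blotting the same extracts with anti-GFP, which recognizes YFP. Calculate P/(P + U) separately for each antibody. Disagreement reveals bias. Agreement is less reassuring if the two fragments are similar in size, since both could be lost alike.

2. Load equal amounts of your sample and an uncleaved control. Your inhibitor sample will serve if cutting is blocked and reporter expression matches. Calculate f = 1 − U(sample)/U(control). This compares the precursor with itself, although it is imprecise at low cleavage and also counts nonspecific degradation. If the precursor loses far more signal than the product gains, suspect under-detection.

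3. If you can cut a portion to completion, run equal amounts of fully cleaved and uncleaved material on the same membrane as your samples. Calculate k = P(fully cleaved)/U(uncleaved), then f = P/(P + kU). If k were 0.1, your 10% would become 53%. If k is near 1, your original ratio stands.

4. Confirm the answer without a transfer step. If your fusion shows FRET, measure it in native extracts and calculate f = (uncleaved FRET − sample FRET)/(uncleaved FRET − fully cleaved FRET).

The evidence for this bias is limited, and poor mCherry transfer is only a suspected cause, so measure k with your own antibody and membrane. Until then, write that free mCherry accounts for 10% of the signal and that actual processing may be much higher.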